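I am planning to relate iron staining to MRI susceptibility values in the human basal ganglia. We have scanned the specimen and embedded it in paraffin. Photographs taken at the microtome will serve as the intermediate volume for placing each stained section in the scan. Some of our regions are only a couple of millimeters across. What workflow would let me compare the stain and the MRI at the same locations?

Your comparison depends on the photographs showing internal boundaries at the true cutting plane. Frontal pictures include structures beneath the wax, while exact Brewster illumination mostly shows blade tracks. Either can mislead registration.

Before collecting sections, arrange a wide light and the camera on opposing sides at roughly 57° from the face normal, and pass the s-polarized reflection. With camera and polarizer fixed, move the light upward a few degrees and re-aim it. Try several offsets until the internal capsule stands out from the putamen, backing off if submerged anatomy emerges. Some striping should be accepted and filtered later. Identify the capsule by its shape, because its brightness relative to gray matter may flip. Experience with this adjustment is limited, so let your own test images decide.

Rectify the telecentric images with a grid-based affine transform, align them, and look for depth smearing in side views. Register MRI to this volume nonlinearly with modality-independent neighborhood descriptors, then match stains in 2D. Inspect each small region separately, since good overall overlap can hide local errors.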